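A gel shift is meant to reveal binding by showing that a protein slows DNA. However, bacterial RNA that survives the protein's purification can weaken the shift, probably by occupying the binding surface.

A colour assay finds cadmium-binding proteins by the dye freed when they take its metal. But proteins also bind that dye, largely undoing the colour change. Both samples contain something that conceals the evidence being sought.

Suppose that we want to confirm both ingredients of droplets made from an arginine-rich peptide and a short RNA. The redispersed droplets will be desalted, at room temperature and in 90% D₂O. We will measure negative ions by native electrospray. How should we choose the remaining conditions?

Ask what accompanies the target into the measurement, because it may silence a true positive.

| Method | Interferent | False conclusion |
|---|---|---|
| Gel shift | Bacterial RNA | No DNA binding |
| Colour assay | Protein itself | No cadmium binding |
| Electrospray | D₂O | No peptide |

The selectivity has to be learned: D₂O can erase negative-mode peptide peaks, probably through sodium adduction, while leaving RNA visible. Desalting doesn't prevent it.

Run a matched H₂O sample at equal concentration and emitter size, recording both polarities in each solvent. Look for a mainly negative-mode loss with extra sodium adducts. To regain some signal, use 1 µm emitters, ammonium acetate or in-source activation near 100 V, and identify the ingredients from both solvents together.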